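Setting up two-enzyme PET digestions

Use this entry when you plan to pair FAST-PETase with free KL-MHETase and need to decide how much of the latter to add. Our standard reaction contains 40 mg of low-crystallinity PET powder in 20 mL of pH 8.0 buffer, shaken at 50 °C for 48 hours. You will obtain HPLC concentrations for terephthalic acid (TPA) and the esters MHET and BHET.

1. Make one KL-MHETase per three FAST-PETase molecules your default. This dose starts slowly but beats FAST-PETase alone by 48 hours.

2. Alongside it, run a 1:1 mixture and FAST-PETase alone, all in triplicate with identical FAST-PETase loading. Outcomes differ across labs, and this checks the default in your hands.

3. Sample every flask at 24 and 48 hours, and drop nothing after the first reading. Conversion at 24 hours declines with added KL-MHETase, so an early cut would discard the eventual winner.

4. Convert concentrations to moles and total the three products. Multiply by 192.2 g/mol and divide by 0.040 g to obtain conversion. All three count because each represents one repeat unit released.

5. Record TPA's fraction of the total separately. It improves with KL-MHETase even when digestion slows, so it must not set the dose.

6. Decide from the 48-hour conversions, since that is when you collect the product. If a mixture beats FAST-PETase alone, use the best one. Otherwise, try a ratio below 1:3, or hold KL-MHETase back until digestion has finished.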